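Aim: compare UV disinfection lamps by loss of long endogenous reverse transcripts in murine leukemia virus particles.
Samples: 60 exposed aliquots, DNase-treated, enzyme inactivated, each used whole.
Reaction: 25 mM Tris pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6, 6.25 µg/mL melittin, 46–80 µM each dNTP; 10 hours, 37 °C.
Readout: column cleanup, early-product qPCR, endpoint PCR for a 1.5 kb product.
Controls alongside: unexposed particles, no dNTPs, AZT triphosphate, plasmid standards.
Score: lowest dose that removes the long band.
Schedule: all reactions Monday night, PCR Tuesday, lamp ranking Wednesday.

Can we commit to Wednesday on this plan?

All sixty aliquots are consumed on Monday, and the controls report only on Tuesday. They can explain a failed run but cannot save its samples, so much depends on whether this mixture supports long synthesis in these particles.

Early products require little more than active polymerase and access to nucleotides. Long products require strand transfer and sustained synthesis, which benefit from a capsid that stays intact after melittin opens the envelope. Is 40 µM IP6 enough for that? It is roughly a cellular concentration, but cytoplasm also contains millimolar ribonucleotides, which add polyanions and bind magnesium. This mixture has none, and murine leukemia virus cores may need considerably more IP6 without them. Poor long-product yield is therefore a real risk, although the recipe alone cannot establish failure.

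Could the controls pass anyway? Early qPCR could be strong, the no-dNTP and AZT reactions could confirm genuine synthesis, and plasmid standards could amplify perfectly. That would dispose of contaminating DNA and faulty PCR. Yet endpoint PCR can produce an unexposed band from very few long molecules. With so little starting signal, slight UV damage or chance would erase it, and the lamps would tie at the lowest dose or fall into an arbitrary order.

What is missing is evidence of headroom. Use Monday for a pilot on unexposed particles taken through the same DNase treatment and inactivation, comparing the present mixture with higher IP6, say 0.4 and 1 mM, and with added millimolar ribonucleotides, keeping magnesium available. Run the long PCR on tenfold dilutions of each product.

If a condition retains the band at around a thousandfold dilution, run the sixty in it on Tuesday night, preferring the existing recipe if it qualifies. If none does, hold the exposed aliquots until the yield is fixed.

Do not commit to Wednesday. Offer Thursday, conditional on that pilot.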